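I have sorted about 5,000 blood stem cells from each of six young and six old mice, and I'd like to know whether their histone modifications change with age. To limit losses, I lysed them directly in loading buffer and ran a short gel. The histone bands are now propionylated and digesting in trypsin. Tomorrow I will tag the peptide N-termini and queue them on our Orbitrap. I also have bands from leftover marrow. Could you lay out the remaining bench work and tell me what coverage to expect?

Use phenyl isocyanate (PIC) at five times the in-solution strength. The familiar 1% stock for 60 minutes under-labels peptides recovered from gels, splitting signal you cannot spare. You should not count on a longer incubation alone to make up the difference. Take the marrow bands through these steps first.

1. Extract with 50% acetonitrile, followed by 100%, and pool the extracts. Skip the customary formic acid, which hinders the reaction.
2. Evaporate to less than 3 µl and add water to 9 µl. Add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5.
3. Just before use, mix 5 µl of PIC with 95 µl of acetonitrile. Work in a fume hood, since PIC is toxic to inhale.
4. **Add 3 µl of this 5% (v/v) stock to the 10 µl sample and incubate at 37 °C for 90 minutes.** This is the decisive step.
5. Add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
6. The tagged peptides are more hydrophobic, so begin with a 50-minute gradient of 10–45% solvent B, which is 80% acetonitrile with 0.1% formic acid.
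7. Search with N-terminal PIC (+119.0371 Da) set as variable. A fixed setting would hide failures.
8. For several abundant peptides, divide the labeled area by the combined labeled and unlabeled areas. Use this only for comparison, as the forms ionize differently and short untagged peptides can be missed.
9. If much remains untagged, verify pH and reagent freshness, then change concentration and time one at a time.

The rehearsal matters because these conditions come from a single laboratory, and your gain may differ. With 5,000 cells, expect many common marks, but not every form of the H3K27/H3K36 peptide, which calls for around 100,000 cells.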